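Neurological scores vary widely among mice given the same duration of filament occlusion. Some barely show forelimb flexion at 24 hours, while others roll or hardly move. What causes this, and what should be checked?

The likeliest cause is unequal ischaemia, from incomplete occlusion or differences in collateral supply, particularly the posterior communicating arteries. Where these are poor, as in many C57BL/6 mice, closing the common carotid can add a posterior infarct. Match filament size to a narrow weight range, and require a sustained Doppler fall of at least 70% with recovery on withdrawal.

Next, check temperature, holding it near 37 °C through occlusion and early recovery. Cold or dehydrated mice can also look severely impaired, so provide fluids and softened food. Have one blinded observer score at a fixed time.

Comparing scores with the brains separates these causes fastest. Small striatal lesions in mild cases suggest poor occlusion or good collaterals. Hippocampal or thalamic damage suggests posterior artery ischaemia, so shorten the coating to about 1.5 mm and keep the common carotid open, temporarily tying the pterygopalatine artery to limit collateral flow. The benefit varies between labs, so check posterior sections in a pilot. Basal blood indicates perforation, so advance more gently. If the lesions are similar, review scoring and add a corner or adhesive removal test.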